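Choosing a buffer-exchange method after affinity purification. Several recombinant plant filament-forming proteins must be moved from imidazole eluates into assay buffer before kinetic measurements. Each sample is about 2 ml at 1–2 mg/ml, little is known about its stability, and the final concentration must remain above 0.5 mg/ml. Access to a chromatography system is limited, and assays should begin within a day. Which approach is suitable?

Use gravity desalting columns such as PD-10, one per protein. They run in parallel and take about half an hour, which suits proteins of unknown stability.

Equilibrate each with 25 ml of cold assay buffer. Load the 2 ml sample, let it enter, add 0.5 ml of buffer and discard the flow-through. Elute with 3.5 ml, collecting 0.5 ml fractions, and pool only the richest. Collecting everything together would leave a 1 mg/ml sample at just 0.57 mg/ml before losses.

The alternatives are better in particular cases.

- Spin desalting columns sized for 2 ml barely dilute the sample, so choose them, if available, for eluates near 1 mg/ml.
- Dialysis removes imidazole more thoroughly if the protein tolerates a night at 4 °C. Use 1 litre for two hours, then another overnight.
- Centrifugal concentrators can rescue a dilute pool, although repeated concentration encourages aggregation.

Leave out whatever triggers assembly, and keep around 100 mM salt if compatible. Dilute a little eluate into assay buffer first to catch obvious precipitation, and try 5 to 10% glycerol if it clouds.

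After exchange, spin at 20,000 g for 10 minutes and measure concentration by Bradford assay, which tolerates residual imidazole. Keep the proteins on ice, assay that day, and save the same buffer for blanks.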